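Dear student,

A score often responds to something besides the property it is named for. If your groups differ in that something, you can get a convincing difference for the wrong reason.

Consider how repeatable evolution is measured. You divide the mutated genes that two populations share by all the genes mutated in either. Short-lived variants private to one population enlarge only the divisor. Populations with few such variants therefore look more alike, even if their enduring changes agree no better.

Now to your own experiment.

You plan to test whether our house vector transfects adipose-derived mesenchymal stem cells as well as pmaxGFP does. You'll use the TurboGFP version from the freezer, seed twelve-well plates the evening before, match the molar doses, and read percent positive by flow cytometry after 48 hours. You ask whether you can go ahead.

Your fraction, too, has a second input that differs between groups. A cell enters the numerator only if it outshines the background, so the choice of fluorescent protein matters much as those short-lived variants do. They pad the bottom of a fraction, whereas dimness drains the top, but either lowers the score. You could end up faulting our vector for its cargo.

You couldn't guess this from the proteins' family resemblance, but when TurboGFP replaces the aggregating GFP in pmaxGFP, cells are dimmer and fewer score positive. The kit starts with an advantage.

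So please do one cloning first. Swap your exact insert, with its translation start context, into the kit backbone. Run that beside both original plasmids on separate days, gate on cells given a nonfluorescent plasmid, and record intensity too. Then judge our vector against the kit backbone carrying TurboGFP.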